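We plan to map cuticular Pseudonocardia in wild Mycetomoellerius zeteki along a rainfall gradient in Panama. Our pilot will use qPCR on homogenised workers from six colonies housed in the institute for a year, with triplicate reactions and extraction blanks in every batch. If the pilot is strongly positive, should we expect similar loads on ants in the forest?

Reagent contamination is the usual fear, but your blanks should expose that. My concern is that one total covers several sources, so whatever lies near the target gets credited to it. Chemists meet this with the brain pigment neuromelanin, whose first extract includes loose compounds easily assigned to the pigment itself.

Your extras could come from the gut or from life indoors, and you could end up mapping a symbiosis that isn't there. Wild cuticles may well be negative. Captive M. zeteki can acquire cuticular Pseudonocardia that field workers lack, probably because their glands also nourish newcomers. Long retention of native strains in Acromyrmex offers no assurance for your genus. Homogenates are ambiguous too, since several attine lineages carry nearly identical bacteria internally.

Base the pilot on several wild nests instead. Preserve newly emerged workers and foragers on the spot, then assay their propleural plates and guts separately.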